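The binding assay I've been reading about is meant to show how much a chemical modification weakens a yeast polysaccharide's hold on an immune protein. Standard buffer overstates the damage. More calcium partly rescues the modified form and leaves the original unchanged, possibly by screening charges.

My other reading concerns whether simulated navigation neurons form as clean a torus-shaped pattern as real ones. Selecting high-activity time points puts the real cells ahead, while random selection puts non-oscillating simulations ahead. The mechanisms are unrelated, but in both, some of the apparent gap belongs to the conditions chosen for measuring it.

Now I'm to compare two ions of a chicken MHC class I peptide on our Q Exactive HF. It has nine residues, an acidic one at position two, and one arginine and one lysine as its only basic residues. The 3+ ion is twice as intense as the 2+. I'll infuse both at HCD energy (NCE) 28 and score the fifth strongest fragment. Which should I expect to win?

The two charge states are my two contestants, and 28 is my standard buffer. It should suit the 2+ ion. The 3+ has a proton beyond what its side chains can hold, which probably makes the backbone cleave with little energy. So I suspect that the 2+ may win despite its weaker precursor, and that I'd be wrong to call it the more sensitive ion. The order could reverse at another setting, as with the neurons.

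What I couldn't get from either analogy is how far down to look. For HLA peptides on an Exploris 480, a charge exceeding the Arg, Lys and His count can bring the optimum to the mid-teens, perhaps ten under the 2+ value. Scoring the fifth fragment doesn't prevent this, since several can already be abundant. My instrument may differ, so I'll sweep both ions from its lowest setting to 42 by twos, with five randomized scans each, and compare the two maxima.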